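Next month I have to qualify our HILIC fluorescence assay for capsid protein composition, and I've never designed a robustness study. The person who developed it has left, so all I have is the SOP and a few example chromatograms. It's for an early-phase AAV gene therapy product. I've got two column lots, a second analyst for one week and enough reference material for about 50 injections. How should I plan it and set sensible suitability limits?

I'd run a small robustness screen within the qualification, with acceptance criteria agreed beforehand:

- Use 6 injections to learn the SOP and check repeatability. If VP1 and VP2 overlap, try 25 °C before qualifying. Heat weakens retention and can merge them on amide columns, though serotypes may differ.
- Use 12 for an eight-run fractional factorial plus four centre points, varying temperature (±3 °C), acid modifier (±10% relative), starting acetonitrile (±1 point) and flow (±5%).
- Use 12 for independent preparations across analysts, column lots and days.
- Use 10 for five load levels in duplicate.
- Keep 10 for autosampler stability and repeats.

Add formulation blanks for specificity and carryover, and practise before the second analyst arrives.

Reasonable provisional limits are retention RSD within 2% and relative area RSD within 2% for VP3 and 10% for VP1 and VP2. Base minimum VP1/VP2 resolution on the poorest separation that still gave acceptable composition results, since overlap can skew their ratio despite tight replicates.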